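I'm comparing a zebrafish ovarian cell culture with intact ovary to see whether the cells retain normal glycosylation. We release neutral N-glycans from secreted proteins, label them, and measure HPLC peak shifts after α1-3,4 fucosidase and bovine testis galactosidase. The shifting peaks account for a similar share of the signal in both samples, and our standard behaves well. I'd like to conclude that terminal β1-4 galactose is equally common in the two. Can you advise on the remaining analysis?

Start by identifying the peaks that did not move, because a real difference could be hidden there. Zebrafish egg glycans can bear a β1-4 galactose on Lewis x galactose, which stops both of your enzymes even when normal standards digest. Whether your cultured cells make it is unknown, so check both samples.

Use LC-MS to find hexoses exceeding three mannoses and one galactose per antenna, keeping extra mannose and branching in mind as alternatives. Examine those peaks and any partial products by MS/MS for a Hex2HexNAc1dHex1 antenna.

Next, qualify a β1-4-specific galactosidase on a known capped glycan. Apply it, then fucosidase, then galactosidase again, alongside inactive-enzyme controls. Capped antennae should shed 162, 146, and 162 Da, whereas ordinary Lewis x starts with the 146 Da step. If no enzyme qualifies, establish linkage through authentic standards or methylation analysis and NMR.

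Finally, compare three shares: confirmed present, structurally or otherwise rigorously excluded, and "resistant, unresolved." Claim similarity only if the unresolved share is too small to change your conclusion.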